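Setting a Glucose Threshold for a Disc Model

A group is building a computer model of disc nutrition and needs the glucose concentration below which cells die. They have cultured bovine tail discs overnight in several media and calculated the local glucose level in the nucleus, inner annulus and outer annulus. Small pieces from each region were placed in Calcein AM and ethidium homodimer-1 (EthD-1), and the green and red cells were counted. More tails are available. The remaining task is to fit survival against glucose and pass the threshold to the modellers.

Validate the counts before fitting. In dense outer annulus, Calcein AM can miss living cells even in small pieces, probably through poor penetration, while EthD-1 still marks dead ones. Tissue that is about 90% alive can read about 3%. The fitted curve would then attribute a staining failure to glucose. Killed tissue looks red either way, so every region needs a fresh, live control.

Repeat the measurement as follows.

1. More than a day ahead, prepare a dead control. Snap-freeze a disc in liquid nitrogen and thaw at 37°C twice, then hold it in PBS at 56°C for 24 hours.
2. On staining day, dissect a fresh disc as the live control.
3. Remove bone from samples and controls. Cut 3–5 mm pieces, keeping the three regions apart.
4. Digest for 1 hour at 37°C in 1 mg/mL Collagenase P in serum-free, high-glucose DMEM. This is the step that recovers the missing live signal.
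5. Stain in 1 mL of serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM EthD-1 for 1 hour at 37°C in darkness.
6. Wash twice, coverslip in PBS and take confocal images immediately, with settings fixed using both controls.
7. Count at least three fields per piece, away from cutting damage. Percent viability is 100 × green/(green + red).

Fit the threshold only when every live control region exceeds roughly 85% and the dead control is near zero. If fresh annulus falls short, work on dye penetration first. Do not rescale the old counts, because the number of missed cells is unknown.

Digestion could raise apparent viability by removing dead cells, so compare red counts in digested and undigested killed tissue. Support for this procedure comes from one laboratory's short-term bovine work. Revalidate with both controls before supplying the model with longer cultures.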